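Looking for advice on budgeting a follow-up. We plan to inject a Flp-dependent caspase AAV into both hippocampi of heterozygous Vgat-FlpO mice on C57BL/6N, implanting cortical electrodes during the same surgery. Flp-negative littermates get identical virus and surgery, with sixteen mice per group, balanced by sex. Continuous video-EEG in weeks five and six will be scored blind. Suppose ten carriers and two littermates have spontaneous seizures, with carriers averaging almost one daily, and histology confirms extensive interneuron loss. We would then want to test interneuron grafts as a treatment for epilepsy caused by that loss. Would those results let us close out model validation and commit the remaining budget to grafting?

Ten of sixteen against two of sixteen would be a convincing difference, and blind scoring with continuous recording makes observer bias unlikely. Both groups receive the same virus and electrodes, so neither alone explains the excess. The two seizing littermates do suggest some background from surgery, strain or Flp-independent expression.

What else differs between the groups? Only carriers lose interneurons, but only carriers have a modified Vgat locus, assuming yours is the usual knock-in. That gene loads GABA into vesicles, and an inserted cassette can reduce expression even when designed to preserve the coding sequence. A mouse with slightly weakened inhibition could look normal until challenged by bilateral hippocampal injections and chronic electrodes. Heterozygosity makes this less likely, but your controls suggest the procedure may already be near the threshold for seizures, and Flp-negative animals cannot test that interaction.

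Histology would confirm that ablation worked without showing how much of the epilepsy it caused. I still think extensive interneuron loss would be the likeliest main cause, and I don't know that this FlpO allele impairs inhibition. However, a substantial contribution from the allele would change both your claim and the effect size you budget for. Successful grafting wouldn't resolve it either, since added inhibition could suppress seizures from either source.

So I would hold back enough money for one more control before closing validation. Give about sixteen heterozygous carriers, balanced by sex, a Flp-dependent inert reporter AAV matched for capsid and dose, with identical surgery and blinded EEG in weeks five and six. Ideally, randomize carriers between the two viruses in the upcoming cohort, which costs no extra calendar time. If those controls seize about as rarely as the Flp-negative littermates and clearly less than the ablated carriers, commit the rest to grafting.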